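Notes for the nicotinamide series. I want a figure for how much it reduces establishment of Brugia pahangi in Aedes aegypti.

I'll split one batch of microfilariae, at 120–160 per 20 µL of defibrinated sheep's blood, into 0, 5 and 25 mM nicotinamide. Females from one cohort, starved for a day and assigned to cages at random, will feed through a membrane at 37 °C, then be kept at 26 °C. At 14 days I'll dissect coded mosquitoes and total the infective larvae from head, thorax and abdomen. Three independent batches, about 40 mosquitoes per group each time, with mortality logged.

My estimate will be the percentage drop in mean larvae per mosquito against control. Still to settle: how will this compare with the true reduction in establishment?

Mean burden at day 14 is the number of microfilariae ingested multiplied by the fraction that become infective larvae. The percentage drop therefore measures reduced establishment when intake is similar across groups. At 6–8 microfilariae per µL and a meal of roughly 2–3 µL, each fed female takes in about 12–24, and splitting one batch equalises the concentration offered.

Nicotinamide could conceivably alter meal size. To produce a 50% drop by itself, however, it would have to halve the meal. Gorging in Aedes aegypti is driven largely by blood-cell adenine nucleotides and ended by abdominal stretch, both of which still operate here. Even 25 mM adds only about 8% to blood osmolality, and starved females that begin feeding on warm blood generally fill up. A modest difference would matter little: meals 10% smaller would turn a true 50% reduction into an apparent 55%. Any effect on willingness to feed is handled by keeping only engorged females, which should be written into the protocol, since unfed females would contribute false zeros.

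Selective death is the other possible distortion, because heavily infected mosquitoes may die before dissection. This would require substantial mortality that differed between groups. It is unlikely to dominate at this moderate parasite load, and the mortality log would reveal it. Counting all three body regions also prevents a change in larval position from appearing as a loss.

The percentage drop among engorged females should therefore be close to the true reduction in establishment, with no strong reason to expect bias in either direction. It can be calculated as 100 × (1 − treated mean/control mean) within each batch, retaining fed females with no larvae. The figure describes successful development to the infective stage by day 14, whether nicotinamide acts on the parasite or through the mosquito.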